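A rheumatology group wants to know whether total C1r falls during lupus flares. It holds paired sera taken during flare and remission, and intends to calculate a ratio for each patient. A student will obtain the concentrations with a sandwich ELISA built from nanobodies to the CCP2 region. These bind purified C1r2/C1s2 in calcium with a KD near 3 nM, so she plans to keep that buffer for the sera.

**Why might her ratios be meaningless?**

Both readings could be near background. Circulating C1r normally resides in C1, whose assembly probably blocks these epitopes. Her KD describes individual nanobodies binding without C1q, so it cannot guarantee a working sandwich in serum.

**Would omitting calcium and diluting a hundredfold solve this?**

She cannot count on it, whatever an equilibrium calculation predicts. She should break up C1 with 5 mM EDTA in PBS, 0.05% Tween-20 and 0.5% BSA, adding no calcium. That buffer serves for the initial 1:100 dilution, subsequent dilutions and standards. Capture takes two hours at 37 °C, followed by washing and detection.

**What must she establish before comparing flare with remission?**

The remedy has thin support, and its accuracy is unproven. She should see EDTA raise the serum signal without raising that of purified C1r, and see no further rise with extra EDTA. Corrected values should match across dilutions and in paired EDTA plasma, while C1s and C1r-depleted serum should give only background. Otherwise, changing epitope exposure could masquerade as changing concentration.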